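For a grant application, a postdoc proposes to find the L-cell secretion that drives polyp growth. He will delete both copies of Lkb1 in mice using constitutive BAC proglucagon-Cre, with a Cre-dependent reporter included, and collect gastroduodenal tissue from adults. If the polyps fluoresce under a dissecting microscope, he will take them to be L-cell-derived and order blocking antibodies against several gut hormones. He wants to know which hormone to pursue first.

Choosing a hormone is premature, because fluorescence does not identify the responsible cell. Even without a knockout, this driver labels GLP-1-negative mesenchymal cells in the villus cores of mouse small intestine. When it deletes both Lkb1 copies, large polyps form in which most labelled cells lie in connective tissue. Stromal Lkb1 loss is the likely cause, although enteroendocrine cells, pancreatic α-cells and some neurons are targeted as well.

He should section the polyps, along with duodenum from age-matched reporter mice with intact Lkb1, including Cre-positive and Cre-negative littermates. Above all, he should score the lamina propria separately. Neither newborn tissue nor a direct promoter reporter can substitute, as both miss the stromal population.

One serviceable approach is to co-stain the reporter with GLP-1, vimentin and α-smooth muscle actin on separate sections. Each mesenchymal marker finds only part of the population, so calls should combine position, shape and hormone staining.

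If the labelled stroma normally expresses Lkb1, a reasonable control is to ask whether epithelium-restricted deletion also produces polyps. Make locating the responsible compartment the first aim, and postpone the antibody order.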